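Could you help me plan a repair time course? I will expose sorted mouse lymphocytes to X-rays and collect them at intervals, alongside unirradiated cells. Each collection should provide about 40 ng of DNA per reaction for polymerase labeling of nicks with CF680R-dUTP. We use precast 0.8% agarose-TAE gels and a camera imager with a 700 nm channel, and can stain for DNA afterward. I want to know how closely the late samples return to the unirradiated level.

Most people would load the stopped reactions directly and trust any band well clear of the free nucleotide. However, CF680R-dUTP carries fluorescent impurities, some of which run with genomic DNA. This is consistent in limited experience on 1% agarose-TBE. Whether your TAE gels behave alike is open, so test them before spending the time course.

The risk is that a shared background pulls every ratio to unirradiated cells toward one, making late samples look closer to baseline in fold terms than they are. A camera cannot tell that background from incorporated dye in the same band.

1. Using spare DNA, prepare two reactions with 40 ng each and your usual amount of dye, but no polymerase. Also prepare a complete reaction with unirradiated DNA, which is likely to be your weakest sample.

2. Stop all three. Leave one polymerase-free reaction unpurified, and pass the other two reactions through P30 gel-filtration spin columns.

3. Run them side by side on your precast gel and image them at one exposure. Fluorescence at or near the DNA in the unpurified control is this batch's background in your system. The purified control shows whether the column removes it.

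4. If background survives, try another batch or dye and repeat the test. CF680R is the first choice below 100 ng because, after cleanup, it gives over ten times the signal of Atto680. Still, confirm that the unirradiated sample stands above background.

5. Label the time course and put every stopped reaction, controls included, through a column.

6. Image at 700 nm, then stain. Divide each band's dye signal by its DNA signal to account for column losses, and express the result relative to unirradiated cells.

7. Check linearity using mixtures of freshly irradiated and unirradiated DNA.

Make the column routine with this dye, and commit your sorted samples once the cleaned control is negligible beside the unirradiated band.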